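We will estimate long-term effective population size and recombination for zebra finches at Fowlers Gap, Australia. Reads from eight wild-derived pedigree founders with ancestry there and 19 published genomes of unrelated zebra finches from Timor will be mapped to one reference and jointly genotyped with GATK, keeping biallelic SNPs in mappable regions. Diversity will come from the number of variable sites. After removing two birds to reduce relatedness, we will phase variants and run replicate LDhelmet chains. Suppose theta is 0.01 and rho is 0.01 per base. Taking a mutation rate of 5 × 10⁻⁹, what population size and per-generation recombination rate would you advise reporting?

Your arithmetic would give Ne = theta/(4μ) = 500,000 and r = rho/(4Ne) = 5 × 10⁻⁹ per base per generation, or 0.5 cM/Mb. Both assume one interbreeding population, however, and Timor zebra finches are a distinct, long-isolated island subspecies with much lower diversity than Australian birds. They supply 38 of your 54 haplotypes, so this is no minor contamination.

Watterson's estimator divides variable sites by about 4.6 for 54 haplotypes, against 3.3 for your 16 Australian ones. If Timor added no variants, you would underestimate Australian theta by roughly 27%. Timor-specific variants and fixed differences push the other way, with no reason to cancel.

Recombination is probably distorted more. Allele frequency differences between the groups create linkage disequilibrium that persists regardless of distance, and the island birds bring longer shared haplotypes. LDhelmet will tend to read both as low recombination. Replicate chains can agree on that biased answer, and removing two relatives will not help.

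I would report neither figure for Fowlers Gap. Re-estimate theta and rho from the unrelated Australian founders alone, ideally adding mainland genomes because so few haplotypes give noisy maps. Then apply the same formulas, check r against pedigree crossovers, and analyse Timor separately.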